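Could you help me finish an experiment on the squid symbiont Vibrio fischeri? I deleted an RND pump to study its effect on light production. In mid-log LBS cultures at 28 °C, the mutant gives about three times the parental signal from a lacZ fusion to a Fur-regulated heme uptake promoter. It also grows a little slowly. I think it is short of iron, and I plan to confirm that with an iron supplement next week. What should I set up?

Put your effort into more Fur targets and a pair of *cpxR* deletions. In your organism's relative *V. cholerae*, efflux loss in LB raises the heme receptor gene *hutA* through the Cpx envelope stress response, leaving other Fur targets unchanged. Either adding iron or removing siderophore synthesis shuts Cpx off. Your supplement could therefore work perfectly in cells that were never starved.

That evidence is from one background of another species, so begin by checking what else is known to regulate your promoter. Then test it directly.

First, choose three additional Fur targets in separate operons, perhaps covering siderophore synthesis, siderophore uptake and ferrous iron transport. Assay them alongside your fusion at matched density in the same batch of LBS. Calculate mutant divided by parent for each. Starvation predicts a shared rise.

Second, run a *cpxP* reporter in both strains to see whether your deletion activates Cpx.

Third, delete *cpxR* from both, and measure every elevated reporter in all four strains. If your threefold gap closes and the other targets are flat, attribute it to Cpx and report no evidence of iron limitation in LBS. If several targets remain high without CpxR, you have support for Fur derepression.

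Fourth, confirm that the reporters can detect shortage. Try about 130 µM dipyridyl for an hour, alone and with equimolar iron, adjusting the dose if necessary. Include the strains lacking CpxR, because chelators can activate Cpx too.

Finally, investigate the slow growth in low-iron and supplemented medium, using parent and mutant with and without siderophore synthesis. If the mutant recovers when it stops making siderophore, suspect harm from retained siderophore rather than failed iron acquisition.

Until then, say that expression of the fusion is increased and iron status is undetermined. Whatever you find in LBS will not establish iron status inside the squid.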